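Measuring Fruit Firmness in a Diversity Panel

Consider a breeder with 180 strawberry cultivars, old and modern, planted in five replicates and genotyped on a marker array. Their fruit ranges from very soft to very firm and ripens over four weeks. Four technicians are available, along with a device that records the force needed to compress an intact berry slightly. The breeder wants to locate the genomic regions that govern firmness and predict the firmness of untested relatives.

The most consequential decision is what to measure. The device is attractive because its output is objective and continuous, yet separate hand scores for skin and flesh can reveal far more inherited variation. One untested explanation is that compression mixes both tissues with berry size and turgor. A locus that strengthens skin while softening flesh could then go unnoticed.

Begin by training the technicians as a group. Skin is rubbed with the thumb and graded from 1 (very fragile) to 9 (very strong). Flesh is squeezed gently and graded from 1 (very soft) to 9 (very firm). These grades are the primary phenotypes.

Sample three ripe primary or secondary berries from each plot and grade them on the day of harvest, noting the date and assessor for every fruit. Collect compression as a secondary measurement, before fingers have softened anything.

Analyze each trait with the model

score = genotype + picking date + assessor + error.

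Genotype is fixed, while date and assessor are random. Likelihood ratio tests show whether date, assessor and block are needed, as date may already account for block. Adjusted genotype means, weighted by replication, enter the association analysis.

Next, judge each measurement in two ways. Estimate genotypic variance Vg and residual variance Ve with genotype random, giving heritability H² = Vg/(Vg + Ve/r) for r replicates. Then correlate genomic predictions with withheld genotype means across roughly 100 random 80:20 divisions. Hand grading should end only if the device does at least as well on both counts. A positive correlation between methods does not establish this. Where many loci contribute, select on genomic predictions in preference to individual markers.

This local check matters because the advantage is not established across sites, seasons or devices. It may shrink in uniformly firm material, or with larger fruit samples and better temperature control. It does not extend to destructive penetrometers, which can detect firmness loci.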